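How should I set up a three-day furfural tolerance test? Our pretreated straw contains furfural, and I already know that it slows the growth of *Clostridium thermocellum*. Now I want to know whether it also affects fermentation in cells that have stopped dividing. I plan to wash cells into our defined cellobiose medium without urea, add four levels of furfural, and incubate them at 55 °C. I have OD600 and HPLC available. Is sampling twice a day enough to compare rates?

Change the medium first: keep the urea and stop growth by limiting sulfur. Without nitrogen, expect even your furfural-free bottles to stall after about a day with half the cellobiose left, which could hide the inhibition you want to measure. Pyruvate-forming enzymes may need ammonium as an activator, although that explanation is unproven.

1. Leave out sodium sulfate and lower cysteine from 0.1 to 0.01 g/L. Keep that small amount, add no sulfide, and deoxygenate thoroughly.
2. Swap bulk magnesium or ammonium sulfate for the chloride. Leave trace metals, urea, phosphate, vitamins and cellobiose, usually 5 g/L, as they are.
3. Wash growing cells anaerobically into this medium at OD600 0.6 to 0.7.
4. Include a complete-medium bottle, which should reach OD 2.5 to 3, and a sulfur-limited bottle without sugar. The latter reveals products from stored glycogen and should give about 0.2 mM acetate or less.
5. Read the OD frequently until it levels off after roughly one doubling. Call that time zero and add your furfural then. Much more growth suggests sulfur carryover.
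6. Measure cellobiose, glucose, acetate, ethanol and lactate from then on. Lactate becomes a major product in these cells.

Some cellobiose comes back out as glucose, so work in moles and use:

Fermented cellobiose = cellobiose consumed − ½ × glucose released.

Divide product formed by this amount for yields. For specific rates, divide the amount fermented per liter by biomass concentration and elapsed time. Compare doses over matching intervals, since rates drop quickly at 55 °C even without an inhibitor.

The recipe comes from limited work in one laboratory, so run a furfural-free pilot. Confirm that fermentation continues past 24 hours at steady OD, use the curve to choose sampling times, and supply more sugar if little remains at the plateau. Describe your result as the tolerance of sulfur-limited cells.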